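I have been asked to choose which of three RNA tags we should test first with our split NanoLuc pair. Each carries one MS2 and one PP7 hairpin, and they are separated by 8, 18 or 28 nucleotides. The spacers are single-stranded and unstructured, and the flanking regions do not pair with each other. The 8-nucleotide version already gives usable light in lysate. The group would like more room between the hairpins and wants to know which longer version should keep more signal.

Would rotation matter here? It does when a spacer pairs into a helix within a rigid junction. Every two added nucleotides then turn one hairpin by about 33 degrees, so a half turn can extinguish the signal and a full turn can partly restore it.

These spacers are unpaired, though, and nothing clamps their ends. The hairpins can swivel, so I have no fixed angle to calculate and no reason to expect a rebound. I will rank by distance as usual, try 18 before 28, and compare it with the original at matched RNA amounts.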